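Read quickly, the YAP S94A mutant seems to prove that certain mammary cell responses require YAP's partner TEAD: binding is lost and the responses disappear. But the mutation also weakens association with another gene regulator, SRF. Depleting TEAD itself actually increases those responses.

Damage to a shared surface can therefore invert a conclusion.

**Exercise**

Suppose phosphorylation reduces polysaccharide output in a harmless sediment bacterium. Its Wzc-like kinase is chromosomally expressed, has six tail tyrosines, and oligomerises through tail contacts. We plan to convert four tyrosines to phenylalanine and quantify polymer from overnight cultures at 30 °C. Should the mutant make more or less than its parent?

**Solution**

These residues also belong to an interface, so changing them may remove more than intended. Phosphorylation stands where TEAD stood, and subunit binding where SRF stood. Phenylalanine lacks the hydroxyl that probably holds subunits together until phosphate is added. Output may therefore fall instead of rising, falsely suggesting that phosphorylation is needed. This expectation rests on one organism.

Because the substitution can mimic phosphorylation, follow the TEAD example and intervene away from the shared surface. Leave the tail untouched and change the Walker A lysine to alanine, which should raise output here. Delete the phosphatase, which should lower it. Then combine the mutations, and check that output matches that of the inactive kinase.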